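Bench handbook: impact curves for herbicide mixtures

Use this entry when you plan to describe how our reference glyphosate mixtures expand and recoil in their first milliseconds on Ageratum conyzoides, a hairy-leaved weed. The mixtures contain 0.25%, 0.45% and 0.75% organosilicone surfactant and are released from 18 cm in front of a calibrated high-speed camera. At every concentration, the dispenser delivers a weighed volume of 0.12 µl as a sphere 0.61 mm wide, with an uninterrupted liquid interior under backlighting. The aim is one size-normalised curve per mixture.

Use the ordinary spreading factor, which is the diameter on the leaf divided by the imaged diameter before impact.

This ratio needs more care when droplets contain air bubbles, because air adds to the denominator without adding liquid. In pipetted glyphosate, bubbles become more common as organosilicone rises from 0.25% to 0.75%. Here, however, the interiors are all liquid, and the diameter expected from the volume, (6V/π)^(1/3), is 0.612 mm for 0.12 µl. The droplets are the size their liquid makes them, so the standard procedure applies.

1. Mount a fresh piece of leaf level, 18 cm below the outlet. A fixed height keeps impact speeds comparable between mixtures.
2. Film each droplet landing on an unused spot. Liquid or surfactant left by an earlier droplet would change how the surface wets.
3. Measure the pre-impact diameter, D₀, in the last frame before contact. Using each droplet's own value allows for small differences in size.
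4. Measure the spread diameter, D, in every following frame, counting time from first contact. A shared starting point lets you align the recordings.
5. Plot D/D₀ against time. This expresses spreading as a multiple of the droplet's starting size.
6. Record the peak value and the time taken to reach it. These describe how far and how quickly the droplet expands.
7. Calculate fractional retraction as the fall from the peak divided by the peak, using the same elapsed time for every droplet. This puts recoil on a common scale.
8. Repeat on several leaves, alternating the mixtures. Hair cover varies, and no mixture should get all the easiest surfaces.

Average the curves for each mixture, show their scatter, and report them as the comparison of impact behaviour.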